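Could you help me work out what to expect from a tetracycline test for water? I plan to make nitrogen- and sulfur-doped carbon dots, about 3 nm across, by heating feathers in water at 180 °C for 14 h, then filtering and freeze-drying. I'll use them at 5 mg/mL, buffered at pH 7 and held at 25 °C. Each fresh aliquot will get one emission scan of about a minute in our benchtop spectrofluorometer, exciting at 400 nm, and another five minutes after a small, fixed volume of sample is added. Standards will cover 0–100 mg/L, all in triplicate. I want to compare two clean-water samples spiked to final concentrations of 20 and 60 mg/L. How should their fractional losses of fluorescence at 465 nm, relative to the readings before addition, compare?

Tetracycline can reduce the signal by quenching the dots or by absorbing the excitation light. Its band near 360 nm tails to 400 nm at pH 7, while it absorbs little at 465 nm. The two samples contain about 45 and 135 µM. Taking a rough absorption coefficient of 2,000–3,000 M⁻¹cm⁻¹ at 400 nm gives added absorbances of about 0.1 and 0.3–0.4 in a 1 cm cell. With detection at the cell centre, absorption alone would remove roughly 10–15% and 25–35% of the signal. This prevents attributing the loss to binding, but it rises with concentration and is captured by the standards. Any true quenching would add to it.

At 5 mg/mL, the dots may themselves absorb strongly. That lowers brightness and can alter the slope, but their concentration is the same in every aliquot, so it should not erase the difference between samples.

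A loss unrelated to tetracycline could arise from dilution or photobleaching. It would have to be comparable to the losses above to obscure the comparison. Two brief scans under a fluorometer lamp should bleach carbon dots very little, and the small, fixed addition gives a common offset measured by the zero standard.

The 60 mg/L sample should therefore show a clearly larger fractional loss than the 20 mg/L sample, probably about two to three times as large after blank correction. The ratio should fall somewhat short of three because the response flattens as fluorescence is lost. The 0–100 mg/L standards will supply the exact values.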